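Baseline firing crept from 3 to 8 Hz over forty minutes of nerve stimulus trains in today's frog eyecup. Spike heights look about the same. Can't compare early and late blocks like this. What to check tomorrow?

My best bet is cumulative effects of the trains, followed by drifting adaptation, then warming, drying or poor oxygenation. Stable spike heights make electrode movement less likely.

Tomorrow I'll allow 30 to 40 minutes under fixed background light, then record 20 minutes without shocks, a block of trains, and 15 minutes of rest. If firing rises with trains and recovers, I'll shorten them and space them further apart. If it climbs regardless, I'll check stray light, temperature, fluid level and oxygen supply. Fading responses to a standard dim flash would suggest rundown.

Either way, I'll interleave conditions and compare each response with its own pretrain baseline, which may partly salvage today's data. Tonight I'll check for intervals under 2 ms, in case a second unit crept in.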